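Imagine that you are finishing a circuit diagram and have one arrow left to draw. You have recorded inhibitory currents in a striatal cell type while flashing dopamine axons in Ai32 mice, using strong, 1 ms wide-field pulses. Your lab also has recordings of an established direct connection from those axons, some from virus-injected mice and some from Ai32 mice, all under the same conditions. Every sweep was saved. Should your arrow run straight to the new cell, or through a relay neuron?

Before you draw anything, decide what a direct connection should look like in your mice. Expect it to start later than it does with a virus, but with about the same low jitter. The likely reason is that weaker expression takes longer to fire the axons, while a strong flash still fires them reliably. Add the same delay to every trial, and you move the mean without touching the standard deviation.

You can go wrong in two ways. If you use the viral latency as your benchmark, you may invent a relay. If you excuse scattered onsets as normal for reporter mice, you may miss a real one.

So measure flash-to-onset time in single sweeps, calculate each cell's mean and standard deviation, and compare both with the known direct connection in Ai32 mice. Matching latency and low jitter support a straight arrow. If you see extra jitter or failures, vary the light power and consider a relay. The evidence for similar jitter is limited, so check it in your two reference sets first.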